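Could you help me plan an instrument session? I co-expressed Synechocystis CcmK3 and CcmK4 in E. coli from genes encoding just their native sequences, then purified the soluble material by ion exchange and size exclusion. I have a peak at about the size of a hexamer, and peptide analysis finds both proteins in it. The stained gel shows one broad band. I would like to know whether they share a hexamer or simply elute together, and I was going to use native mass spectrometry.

Go ahead with the material you have. Association between these two can be underreported in His/FLAG pull-downs, because C-terminally tagged CcmK4 appears to be proteolysed and same-end tagging weakens the partner signal. For that assay you would put His on the N-terminus of CcmK4 and FLAG on the C-terminus of CcmK3. Your proteins carry no tags, so there are no positions to screen and no reason to reclone.

1. Measure the intact monomer masses in a denatured aliquot. Compare them with the sequences, allowing for loss of the initial methionine. The two proteins are similar in mass, so one broad gel band is unsurprising.
2. Calculate the mass of each possible hexamer as n times the CcmK3 mass plus (6 − n) times the CcmK4 mass, with n running from zero to six.
3. Exchange the remaining sample into ammonium acetate near neutral pH. Desalt thoroughly, since adducts can blur closely spaced species.
4. Record a spectrum under gentle conditions that preserve the complexes, and assign the charge series to your calculated masses. If you have CcmK4 purified alone, run it as a reference.
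5. Isolate a candidate mixed hexamer, using a window narrow enough to exclude its neighbours.
6. Raise the collision energy until it releases monomers, and match their masses to those from step 1. Release of both proteins from one cleanly isolated species shows that they shared a hexamer, which co-elution cannot establish.
7. Repeat with an independent preparation.

Look especially for CcmK4 homo-hexamers and for hexamers with one CcmK3 to five CcmK4, with perhaps some at two to four. Those are the compositions expected from tagged preparations, so your proportions may differ. Report the outcome as co-assembly in E. coli, since it does not demonstrate incorporation into native carboxysome shells.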